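To estimate how many bacterial isolates make an enzyme, microbiologists check whether a variable repeat leaves its gene in frame. This can overcount, because an in-frame repeat that adds one amino acid may abolish detectable activity. Why is unknown.

Staining mouse liver for the enzyme that activates carbon tetrachloride likewise overpredicts injury. Certain mutants keep some stained cells yet escape visible damage, possibly because they activate too little. Each method confirms a necessary ingredient and leaves the remaining requirements untested.

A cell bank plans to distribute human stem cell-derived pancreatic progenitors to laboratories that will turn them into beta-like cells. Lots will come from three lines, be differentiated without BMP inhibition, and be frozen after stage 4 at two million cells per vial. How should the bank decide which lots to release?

A certificate listing only PDX1 and NKX6.1 would correspond to the intact frame or the stained liver, whereas customers need the equivalent of enzyme activity. It could release unproductive lots, because without BMP inhibition the double-positive cells can carry an intestinal program associated with very poor endocrine yield.

The bank should therefore co-stain CDX2 and record its frequency within the PDX1+/NKX6.1+ population. No universal limit exists, so each line needs one set against C-peptide+/NKX6.1+ yield from induced test vials. Where co-expression is high, the first change to try is 50 ng/mL Noggin throughout stages 2–4. Any revised process must qualify on endocrine output, since a brief early LDN193189 treatment improves the certificate without improving the yield.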